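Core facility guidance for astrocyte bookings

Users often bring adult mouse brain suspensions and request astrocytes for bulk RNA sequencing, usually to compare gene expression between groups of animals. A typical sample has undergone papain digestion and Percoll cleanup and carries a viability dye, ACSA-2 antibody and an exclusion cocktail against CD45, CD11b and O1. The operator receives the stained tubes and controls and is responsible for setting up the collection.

1. Begin with live, single, cocktail-negative events, because immune cells and oligodendrocytes can appear ACSA-2-positive.

2. Mark ACSA-2-high and ACSA-2-intermediate regions, using their differing forward and side scatter to refine the split. Taking everything above background would add both endothelial and neuronal RNA from the intermediate region. This happens even though adult neurons survive poorly, and debris without nuclei can escape a DNA-binding viability dye.

3. On a first booking, supply unsorted, high-only and combined fractions for qPCR. Purity evidence is limited and comes from adult whole brain, so each new preparation needs checking. Make the gate stricter if Snap25 or Pecam1 is poorly depleted.

4. Send only high events to the final tube, treating every group alike. This can reduce both contaminants to very low levels, at the possible cost of dim astrocytes.

5. Ask users to compare astrocyte, neuronal, endothelial, oligodendrocyte-lineage and pericyte markers in log2 transcripts per million, since clean plots cannot establish RNA purity.

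6. For earlier broad collections, report the intermediate share of collected events. If it follows group or contaminant markers, neuronal and vascular findings require independent confirmation.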